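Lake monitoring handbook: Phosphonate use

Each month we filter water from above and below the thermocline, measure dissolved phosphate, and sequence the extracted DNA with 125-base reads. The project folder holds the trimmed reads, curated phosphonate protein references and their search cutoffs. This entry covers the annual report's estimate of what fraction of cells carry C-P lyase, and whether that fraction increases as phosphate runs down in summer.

Genes that nearly always occur together in genomes should be about equally abundant in a metagenome, once length and copy number are allowed for. Yet phnJ can come out around ten times higher than a required partner, even with curated references, so never report it alone as the pathway.

1. Select phnI, phnJ and phnM, and confirm their co-occurrence in reference genomes. Record extra copies, especially of phnM, because they raise counts. Leave out phnW, which is shared between pathways.

2. Search each gene separately. Calculate (hits ÷ gene length ÷ mean copies per carrier genome), then divide by the mean of (hits ÷ gene length) for several universal single-copy genes. This expresses each as a fraction of cells.

3. Compare the three within every sample. Ratios should be near one, with counting error and single-copy gene scatter setting a rough tolerance. Watch samples where carriers are scarce, because background matters most there and can flatten a seasonal contrast.

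4. Tabulate best-hit taxonomy by gene and water layer. True carriers should contribute every subunit, so distrust lineages abundant for one and absent for another. Recalculate from lineages supported by all three.

5. Investigate any excess. Raise the identity cutoff, search suspect reads against a general protein database, look for pileups on one reference segment, and inspect neighboring genes in assemblies. A correction that works brings the partners together.

6. Test the seasonal trend gene by gene, since partners can move in opposite directions. Require unanimity, because two genes may share the same suspect lineages.

7. If disagreement persists, list every estimate and provisionally favor the lower, taxonomically plausible ones. False matches are a likely but unproven cause of excess. Thin references could also undercount a gene, and the inflated subunit may vary by database, so identify the outlier from our own data.

Describe the result as genetic potential, because DNA counts do not measure activity.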